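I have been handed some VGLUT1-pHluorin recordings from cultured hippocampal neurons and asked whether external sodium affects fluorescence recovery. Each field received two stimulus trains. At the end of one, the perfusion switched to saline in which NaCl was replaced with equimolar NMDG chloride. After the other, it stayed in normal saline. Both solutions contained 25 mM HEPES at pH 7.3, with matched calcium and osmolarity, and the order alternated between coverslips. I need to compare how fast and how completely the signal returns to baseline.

Is matching the HEPES enough here? It would not be if we had removed chloride. In low chloride, recycled glutamatergic vesicles seem to take up only a limited number of protons, so the buffer they trap sets their final pH. Gluconate in 25 mM HEPES can then leave a plateau that goes away with less HEPES or with methanesulfonate.

But our substitute is NMDG chloride. Only the cation changes, and the vesicles trap their usual chloride in both conditions. That problem does not arise, so I have no reason to request extra buffer concentrations or anions. The ordinary paired comparison will do.

I will subtract background, set the baseline to zero and the end of stimulation to one, and fit each decay with an exponential and a free plateau. Then I will compare time constants and plateaus between solutions, treating coverslips as replicates. I will report any difference as an effect of sodium replacement on fluorescence recovery, which reflects both retrieval and reacidification.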